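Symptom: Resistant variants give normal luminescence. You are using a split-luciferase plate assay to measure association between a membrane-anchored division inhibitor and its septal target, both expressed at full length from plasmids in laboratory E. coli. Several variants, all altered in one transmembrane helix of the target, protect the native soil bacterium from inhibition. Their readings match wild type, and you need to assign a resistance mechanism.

Image the inhibitor in the native bacterium before concluding that it still binds. A full-length reporter can stay positive after recruitment is lost, perhaps through overexpression or additional contacts, and a numerical readout removes neither possibility.

Place each variant at the native locus, add fluorescent inhibitor and a separate ring marker, and count the fraction of rings carrying inhibitor. Verify by blotting that the fusion is intact and equally abundant. Diffuse inhibitor with normal rings then indicates failed recruitment.

Next, use truncations to find a stable piece that reaches the septum by itself, even if it inhibits nothing. If one exists, rerun the luciferase assay with it against all targets, beside the whole inhibitor. Confirm any decrease by native co-immunoprecipitation, normalized to wild type across replicates.

Assign impaired recruitment when localization and segment binding fall and inhibitor-free cells have normal length. Pursue activation or tolerance if recruitment persists or cells are short. This caution rests on limited two-hybrid evidence, so your paired readings must show whether luciferase behaves similarly.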